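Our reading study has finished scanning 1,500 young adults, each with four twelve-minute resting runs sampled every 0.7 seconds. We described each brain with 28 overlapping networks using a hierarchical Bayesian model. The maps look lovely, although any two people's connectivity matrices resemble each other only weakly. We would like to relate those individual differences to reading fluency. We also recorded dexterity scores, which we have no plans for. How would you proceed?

I would first find out how much of that individuality comes from the decomposition. Parts of a broad network follow different time courses, and representing them with one can produce false connections peculiar to each person. With 100–150 modes, stochastic PROFUMO models those parts on top of the intact networks, and matrices typically become sparser and much more alike.

Start by refitting at 25, 100 and 150. Supply data without subject-level SVD reduction, smoothed to roughly 5 mm FWHM in cortex and subcortex alike. These details matter because the software version alone may not preserve the added modes. The classic version can leave you with only 40 or so, whatever you request.

Before examining any edges, tally the modes that are neither empty nor artefactual, for the group and for individuals. Subject-to-group map correlations under 0.1 point to noise, while those over 0.99 suggest a copy of the prior.

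Next, pair each larger fit's maps one to one with the 25-mode maps. Analyse the matched primary modes and unmatched secondary modes together. From each person's correlation matrix C, obtain P = (C + 0.01I)⁻¹ and z_ij = atanh(−P_ij/√(P_ii P_jj)). Correlating upper triangles between people gives your consistency measure.

To test the explanation, weight the scans by one coarse map, such as the language network. Keep five components through subject PCA and then group PCA, concatenate the time courses, and apply temporal ICA. Ask which fit holds each component's closest temporal match. A preference for the larger fit supports merging, although having more candidates helps it. Then regress out the other coarse modes and try again. If the preference reverses, the secondary modes probably reflect activity that networks share.

Agreement can also come from the group prior, by an amount not yet established. Rebuild the matrices using time courses regressed without it, and check that two runs identify each person from their other two.

Finally, take the dimensionality that best predicts dexterity under cross-validation, and only then analyse reading fluency.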